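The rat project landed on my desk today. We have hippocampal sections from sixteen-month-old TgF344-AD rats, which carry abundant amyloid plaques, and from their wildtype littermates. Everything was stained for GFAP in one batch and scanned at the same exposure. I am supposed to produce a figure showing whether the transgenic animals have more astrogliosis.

Most people would start with percent GFAP-positive area over the whole hippocampus. But astrocytes can bunch around plaques while losing GFAP elsewhere, so a rat with obvious focal gliosis could score below its littermates. I need a second measure that isolates the bunches.

I'll threshold all calibrated images identically, then run that same mask through ImageJ's Analyze Particles, keeping only large objects, without watershed or hole filling. The starting cutoff of 1400 µm² comes from mice. I'll tune it on pilot rat images until most lone astrocytes disappear and clusters remain, then lock it.

For each rat, total coverage is 100 × summed positive area / summed region area. Clustered coverage uses summed retained area as the numerator. My figure will show both for whole hippocampus, dentate gyrus, CA and stratum lacunosum-moleculare, since they can point opposite ways. The tests must allow for litter and multiple comparisons.

Reports are mixed, and total coverage usually rises, so I'll check what holds in rats by overlaying the masks and trying neighboring settings.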